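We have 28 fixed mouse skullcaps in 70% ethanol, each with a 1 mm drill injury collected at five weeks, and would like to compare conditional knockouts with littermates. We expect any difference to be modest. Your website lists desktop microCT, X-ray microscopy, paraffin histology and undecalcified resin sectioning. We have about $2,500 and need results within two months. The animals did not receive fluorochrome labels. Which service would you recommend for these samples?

I'd recommend paraffin histology on all 28, measuring new bone separately at the outer surface, leading edge and dural surface. In adult parietal defects, over half can form on the dural side, which some drivers, such as SMA-CreERT2, barely reach. MicroCT totals pool these sites with old bone and can hide a modest, local difference. Which driver are you using? With a broad osteoblast driver, desktop microCT can suffice. Storage in 70% ethanol is fine for either.

1. Make new bone area where your driver recombines the primary outcome, ideally mapped in injured reporter mice on your tamoxifen schedule.
2. Keep both surfaces intact and decalcify in EDTA for one to two weeks.
3. Cut sagittally through the defect center, since an off-center section can change the result considerably. Include at least 0.5 mm of flanking bone. Use H&E, with trichrome optional.
4. Trace blind, separating new from old bone by the cement line, staining and collagen alignment. Average per mouse and compare genotypes at each site.

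MicroCT is nondestructive, so scan before decalcifying if the budget allows. Pilot two or three at 5 to 8 micron voxels, checking that margins are identifiable and controls haven't closed. Keep settings identical, typically 50 to 70 kV with a 0.5 mm aluminum filter. Mix genotypes across sessions, keep samples moist and include density phantoms. Measure volume, closure and mineral density with one threshold, including the flanking bone.

Reserve about $1,800 for histology and $700 for scanning, subject to a quote. Check whether analysis is included, since doing it yourself in Fiji can save a good deal. Allow one week for scans and five to six for histology and tracing, and book both now.

X-ray microscopy is better for fine features such as osteocyte lacunae, but would probably exceed your budget. Resin sections cannot give bone formation rates without fluorochrome labels, so I'd choose them only if you suspect a mineralization defect and need to measure osteoid. In that case, leave a few undecalcified.

With 14 per genotype, you have about 80% power to detect a difference of 1.1 standard deviations, so include sex and litter on your sample sheet to help account for variation.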